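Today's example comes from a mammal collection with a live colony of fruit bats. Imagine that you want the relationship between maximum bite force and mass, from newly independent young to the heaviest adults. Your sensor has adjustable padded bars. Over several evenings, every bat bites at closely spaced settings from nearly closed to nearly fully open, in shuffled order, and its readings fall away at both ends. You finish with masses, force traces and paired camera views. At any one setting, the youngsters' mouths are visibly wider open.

Before choosing an analysis, ask whether the maximum was observed or has to be reconstructed.

Had every bat bitten at one setting, you would have to reconstruct it. You would need to know how far each animal was from its best angle, and since that angle can depend on body size, you would estimate it separately for different size classes. Borrowing a single curve for them all could send the slope away from the truth.

But look at what was done. Every bat worked through its range of gapes, and its force dropped off on both sides. Its peak is in the data. Young and old may well peak at different angles, and it makes no difference to our calculation. We can use the familiar procedure.

Begin with the geometry of each bite. From the two views, locate the jaw's axis and the point of contact. Divide the recorded force by the cosine of the angle between the bite and the sensor's measuring direction. Then multiply by the perpendicular distance from the jaw axis to the contact, divided by the corresponding distance to the jaw tip. If position along the bars affects the reading, apply that calibration as well.

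Next, plot those forces against gape for each bat and pick the highest. Check that neighbouring settings give similar values, so that you are not selecting a knock on the apparatus. Check also that the animals had comparable numbers of attempts, since extra attempts tend to raise a maximum.

Now you have one force and one mass per bat. Fit log force = a + b log mass, examine the residuals, and give b with its confidence interval. Compare it with two thirds, the value expected for geometrically similar animals with equal muscle stress.

That completes the analysis. An angle correction divides by the fraction of peak force available at the tested gape, and for the bites you selected, that fraction is already essentially one.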